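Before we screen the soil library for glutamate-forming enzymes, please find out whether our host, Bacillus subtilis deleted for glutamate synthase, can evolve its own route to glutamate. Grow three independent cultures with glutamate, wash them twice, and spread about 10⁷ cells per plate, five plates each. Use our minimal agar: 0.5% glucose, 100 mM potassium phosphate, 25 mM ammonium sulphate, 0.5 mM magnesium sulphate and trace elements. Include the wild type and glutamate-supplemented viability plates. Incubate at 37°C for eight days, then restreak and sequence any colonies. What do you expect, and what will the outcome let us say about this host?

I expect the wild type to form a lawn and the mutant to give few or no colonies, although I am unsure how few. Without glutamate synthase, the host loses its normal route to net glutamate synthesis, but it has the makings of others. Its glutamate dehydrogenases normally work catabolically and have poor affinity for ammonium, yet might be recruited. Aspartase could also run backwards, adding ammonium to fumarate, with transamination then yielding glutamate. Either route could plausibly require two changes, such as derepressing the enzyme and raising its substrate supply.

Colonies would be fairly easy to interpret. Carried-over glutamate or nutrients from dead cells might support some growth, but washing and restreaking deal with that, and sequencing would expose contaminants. Blank plates are harder, since I have to ask whether either control grows the way a suppressor would. The wild type uses its efficient native pathway, and the viability plates supply glutamate directly. Neither shows that 50 mM ammonium can sustain an enzyme with poor affinity, or one being driven backwards. Such a route might need several times more, so useful mutants could sit on this agar without ever forming colonies. Plating more cells would not make them grow.

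I will therefore make ammonium a variable in this first experiment, using 25, 50, 100 and 150 mM ammonium sulphate, with the wild type confirming that each level is tolerated. Inocula, the eight-day incubation, restreaking and sequencing stay as proposed. I expect little on the usual agar, and if substrate is the obstacle, suppressors should appear towards the top of the series. That would show that the host can evolve its own route. Any negative result will be reported as specific to the concentrations tested, without declaring the host incapable.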